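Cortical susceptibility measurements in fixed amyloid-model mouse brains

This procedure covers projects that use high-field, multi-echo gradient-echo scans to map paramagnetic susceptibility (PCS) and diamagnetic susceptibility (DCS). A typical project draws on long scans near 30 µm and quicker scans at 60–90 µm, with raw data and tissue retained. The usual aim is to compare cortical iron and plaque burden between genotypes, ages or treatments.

Compare groups only at matched resolution. With DECOMPOSE-QSM, larger voxels tend to raise mean cortical PCS while lowering |DCS|. Regional averages are not preserved, and the components do not shrink together, so a coarse scan can suggest more iron and less amyloid in the same tissue.

1. Start with scans near 30 µm, because most plaques are under 70 µm wide. Denoise the complex data and discard noisy late echoes. At 9.4 T, about 3–15 ms works.
2. Crop k-space to several coarser resolutions, including the coarsest in the project. Keep the field of view fixed so that each version covers identical tissue.
3. Repeat unwrapping, background removal, per-echo inversion and decomposition for every version, with kernels fixed in physical units. This step matters most, because averaging finished maps misses bias introduced during reconstruction.
4. Verify that PCS plus signed DCS approximates the echo-averaged susceptibility map. Disagreement signals trouble, although agreement does not validate the split.
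5. Exclude vessels and artifacts from matched regions, since they distort means. Plot net susceptibility, |DCS|, PCS and |DCS|/(|DCS|+PCS) against voxel size to measure each shift, then compare groups at a shared size.
6. Detect plaques on DCS, which identifies them more reliably than net susceptibility. Divide plaque volume by region volume to obtain loading. At 90 µm, expect to lose over half the loading and nearly all the count, despite better signal-to-noise ratio.
7. Keep plaque means apart from regional means, because coarse scans select larger plaques.
8. Check against manual labels and amyloid and ferritin stains. Neither component is chemically specific, and even 30 µm scans miss or merge plaques.

These trends rest on limited evidence and supply no universal correction. Repeat the series for living tissue, white matter, iron-dominated plaques or another separation algorithm.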